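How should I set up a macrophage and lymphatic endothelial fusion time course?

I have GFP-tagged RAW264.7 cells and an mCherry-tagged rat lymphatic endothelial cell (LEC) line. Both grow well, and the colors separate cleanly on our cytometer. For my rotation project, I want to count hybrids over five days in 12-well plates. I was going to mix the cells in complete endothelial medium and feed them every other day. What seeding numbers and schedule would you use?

Use serum only for overnight attachment, then switch to serum-free low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA and no growth factors. Expect up to roughly a third of LEC-labeled cells to become double-positive, whereas 10% FBS leaves almost none. Complete endothelial medium is untested here, but regular feeding with it would probably suppress fusion too.

Seed 20,000 macrophages and 50,000 LECs per well in 1 mL of DMEM with 5% FBS, adjusting until the cells touch. Next morning, wash three times with calcium- and magnesium-free DPBS and add the BSA medium. That is day zero. Harvest parallel wells daily through day five. If the medium yellows, replace part with fresh BSA medium in every serum-free well.

Among live singlets, calculate 100 × double-positive cells / all mCherry-positive cells. Include a 10% FBS co-culture as a negative control, and mix monocultures at harvest to measure background.

Macrophages that eat starved LECs also carry both colors, so follow viability in starved monocultures and confirm by imaging that hybrids have both labels throughout the cytoplasm and multiple intact nuclei.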